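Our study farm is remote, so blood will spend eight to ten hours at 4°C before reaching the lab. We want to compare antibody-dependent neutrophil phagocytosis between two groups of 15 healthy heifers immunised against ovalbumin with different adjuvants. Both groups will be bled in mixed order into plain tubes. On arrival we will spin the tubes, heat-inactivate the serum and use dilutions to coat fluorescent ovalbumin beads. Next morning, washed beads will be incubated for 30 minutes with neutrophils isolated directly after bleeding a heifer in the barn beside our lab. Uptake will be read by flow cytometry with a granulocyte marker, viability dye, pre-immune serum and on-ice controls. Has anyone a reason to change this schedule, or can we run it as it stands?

The cytometer will register bead fluorescence associated with live granulocytes, so the question is whether the delay could alter anything contributing to that signal. Neutrophils deteriorate within hours, and chilling can disturb their function. However, the cells in the transported blood are discarded with the clot. Those doing the phagocytosis come from the heifer beside the lab and are isolated directly after bleeding.

What the study animals contribute is antibody, and immunoglobulins are stable for far longer than ten hours at 4°C. Cold slows clotting and may cause some haemolysis, but there are many hours for a clot to form, and the serum is diluted and the beads washed before they meet the neutrophils. Little haemoglobin or material released by stored cells should carry over. Complement might decay unevenly in transit, but it is deliberately inactivated in every sample. Mixed bleeding order also prevents the two-hour spread in storage from lining up with adjuvant group.

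Fluorescence could arise without antibody-dependent uptake, through nonspecific ingestion or beads sticking to the cell surface. The pre-immune serum measures the first and the on-ice control estimates the second, while the viability dye excludes sticky dead cells. Conversely, a real difference could be hidden if uptake saturated, but the serum dilutions should reveal and get below any plateau. Using one neutrophil donor may affect the absolute response, yet both groups are tested against the same cells. Any difference in uptake arising from antibody amount or subclass is part of the adjuvant effect being sought.

The component that must be fresh is fresh, and the one that travels tolerates the journey. I see no reason to change the schedule and would run it as it stands.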